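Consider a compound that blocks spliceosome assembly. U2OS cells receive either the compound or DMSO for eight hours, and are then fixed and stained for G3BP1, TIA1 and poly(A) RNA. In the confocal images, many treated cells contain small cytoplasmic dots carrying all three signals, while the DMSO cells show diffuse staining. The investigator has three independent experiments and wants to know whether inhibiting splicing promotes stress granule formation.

These images show only that the compound induces puncta containing three markers, all of which also label other assemblies. The design also cannot reveal suppression, because unstressed controls have almost no granules to lose. Splicing inhibitors such as isoginkgetin and pladienolide B can in fact nearly abolish canonical granules.

First, identify the dots, using arsenite granules as a positive control.

1. Co-stain G3BP1 with eIF3b, eIF4B and RPS6. Score the enrichment of each separately with line profiles.
2. Add cycloheximide (100 μg/ml, 30 min), which dissolves canonical granules by trapping mRNA in polysomes.
3. Pretreat with ISRIB (5 μM, 3 h), and measure phosphorylated relative to total eIF2α.

Madrasin puncta, for example, lack all three added markers, resist both drugs and form without increased phosphorylation. They have not been shown to result from splicing inhibition. Call such puncta, and untested ones, "stress-like granules". Weigh the tests together, since noncanonical stress granules can lack eIF3 or form independently of eIF2α.

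Second, run the experiment that decides the direction of the effect.

1. Compare DMSO and compound, each with and without arsenite (0.25 mM, final 30 min).
2. Measure granule area and the percentage of positive cells after several pretreatment times, because shrinkage can precede loss. Nest areas within experiments for statistics.
3. Confirm with a mechanistically different inhibitor, SF3B1 knockdown and another stressor, such as thapsigargin.

Finally, test the likely explanation for any suppression, which is depletion of cytoplasmic mRNA. Verify that arsenite still induces eIF2α phosphorylation, that cytoplasmic mRNA falls by FISH, and that washout restores assembly. Check transcription with ethynyluridine, since blocking it also suppresses granules. Attempt partial rescue with transfected mRNA, including transfected controls without arsenite, because mRNA alone can induce granules.

The evidence comes mainly from one human cancer cell line, so titrate doses and times in your own cells.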